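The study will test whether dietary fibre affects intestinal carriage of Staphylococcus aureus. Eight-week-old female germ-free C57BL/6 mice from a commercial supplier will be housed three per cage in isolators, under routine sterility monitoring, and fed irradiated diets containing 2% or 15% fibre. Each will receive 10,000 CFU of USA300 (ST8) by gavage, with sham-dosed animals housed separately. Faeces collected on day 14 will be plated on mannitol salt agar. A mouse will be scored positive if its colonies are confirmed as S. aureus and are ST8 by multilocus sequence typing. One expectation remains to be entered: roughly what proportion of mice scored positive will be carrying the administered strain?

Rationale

The proportion depends on whether any other ST8 S. aureus could reach these animals. Sequence typing identifies a lineage and cannot distinguish the inoculum from its close relatives, so a resident ST8 population would be counted as the administered strain. Conventional mice from commercial colonies can carry S. aureus, which would make this a reasonable concern in ordinary stock. These mice are germ-free, however, and are kept in monitored isolators, so they should bring no staphylococci with them.

The diet is a possible vehicle as well as a treatment. Irradiation occasionally leaves survivors, and the two formulations may start with different microbial loads. Such survivors are generally spore formers or unusually radiation-resistant organisms, whereas S. aureus is readily killed. Gavage and handling offer another route, since people carry ST8, but this would require a barrier breach by a carrier of that particular lineage. The newcomer would then have to establish in a gut where USA300 had been given every advantage. Sham-dosed animals provide a check on any shared source.

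Mannitol salt agar also supports other salt-tolerant bacteria, some of which ferment mannitol, and it can suppress stressed cells. The first effect is dealt with by species confirmation and typing. The second might reduce the number of positive mice, but does not alter the identity of the colonies recovered. Laboratory cross-contamination remains possible, although it should be rare beside true positives, because germ-free mice lack colonization resistance and usually shed an established organism abundantly.

Shared cages allow coprophagy, so a mouse may clear its own dose and reacquire bacteria from a cagemate. This makes the cage the appropriate unit for the fibre comparison, but the organism exchanged is still descended from the inoculum. The same holds for variants arising by mutation over fourteen days.

The expectation to be entered is therefore essentially all positive mice, about 99% or more, in both diet groups. Confidence is high, and the planned typing is sufficient without further strain discrimination.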